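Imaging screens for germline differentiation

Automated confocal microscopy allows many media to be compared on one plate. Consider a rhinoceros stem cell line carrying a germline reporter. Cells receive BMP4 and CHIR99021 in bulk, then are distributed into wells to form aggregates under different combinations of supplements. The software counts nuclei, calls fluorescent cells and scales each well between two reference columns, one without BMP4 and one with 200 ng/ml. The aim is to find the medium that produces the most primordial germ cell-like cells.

Score the column without BMP4 as a candidate medium, and take the fluorescence threshold from undifferentiated cells and reporter-free aggregates. Every test well has already encountered BMP4 and a WNT agonist, after which additional BMP4 suppresses induction in some lines. The supposed blank may then be the best column. Thresholding against it erases real positives, while scaling between the two columns can reverse the ranking.

1. Standardize preinduction at 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632.

2. Dispense 6,000 cells per low-attachment well in Advanced RPMI 1640 containing 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Supplement with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 2.5 µM IWR1 and 10 µM each of Y-27632, forskolin and bpV(HOpic).

3. Assign BMP4 levels of 0, 5, 25, 100 and 200 ng/ml to equal numbers of randomized wells. A design whose lowest level exceeds zero can miss the optimum.

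4. Image on day 4, using identical settings for samples and threshold controls. Turn off reference-column scaling.

5. Rank media by positive fraction and by yield, calculated as positive fraction times live cells per aggregate. Any fitted curve must be allowed to decline from zero.

6. Where induction remains weak, omit supplements individually before increasing concentrations. Reassess IWR1, forskolin and bpV at the selected BMP4 level.

7. Sort cells from matching wells and confirm SOX17, TFAP2C, POU5F1 and NANOS3 expression with diminished SOX2. These markers support identity but do not establish an ability to form gametes.

The evidence for an optimum at zero is narrow, so each clone needs its own repeated titration. Such an optimum is compatible with BMP-dependent specification, since preinduction may provide enough, although that explanation is unproven. It gives no reason to omit BMP4 when preinduction lacks it.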